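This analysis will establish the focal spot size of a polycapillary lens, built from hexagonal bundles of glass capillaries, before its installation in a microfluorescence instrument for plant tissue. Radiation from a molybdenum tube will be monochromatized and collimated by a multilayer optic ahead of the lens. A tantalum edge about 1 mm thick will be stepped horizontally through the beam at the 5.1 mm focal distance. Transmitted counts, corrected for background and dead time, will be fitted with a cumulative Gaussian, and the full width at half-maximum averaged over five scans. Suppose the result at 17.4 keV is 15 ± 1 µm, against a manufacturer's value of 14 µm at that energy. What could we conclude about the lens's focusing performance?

The edge is thick for a lens with such a short focal distance. Assuming an exit aperture of 1 to 2 mm, rays converge at up to roughly 0.1 to 0.2 radians, so the beam stays near its narrowest for only about 0.1 mm. A square-on, 1 mm face would clip rays outside the focus and stretch the profile by tens of micrometres, whereas a tilted or bevelled edge would cut at one corner. Such clipping broadens the profile, however, and cannot make a poor lens look good. A well-fitted width of 15 µm would leave little room for it, and any remaining contribution would mean that the true spot is slightly smaller.

The 1 µm difference from the manufacturer's figure is within the measurement uncertainty, and both values refer to the same energy. We would therefore conclude that the lens focuses as specified in the horizontal direction, with a full width at half-maximum of about 15 µm at 17.4 keV, and can proceed to installation.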